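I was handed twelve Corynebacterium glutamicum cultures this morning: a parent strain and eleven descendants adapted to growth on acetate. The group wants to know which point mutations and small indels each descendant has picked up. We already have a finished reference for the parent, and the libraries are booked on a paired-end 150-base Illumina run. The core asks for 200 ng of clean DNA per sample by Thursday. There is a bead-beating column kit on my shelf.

Does the way I open these cells matter here? Their envelope stands up to detergent, and beating them can reduce the DNA to 2–8 kb. That becomes a problem when a long-read library needs molecules around 20 kb. For that job I would try mixed detergents and DTT with Zymolyase, whose accompanying protease may explain why a yeast reagent helps with a bacterium.

These reads are 150 bases, though. Library preparation will cut the DNA to a few hundred bases anyway, so pieces several kilobases long are ample. The kit is the right choice, and I will use it as follows.

1. I will pellet 1–2 ml of each overnight culture, staying within the kit's cell limit. The parent goes through too, so that I can discount differences it already has from the reference.
2. I will resuspend each pellet in the supplied lysis buffer and move it to a labeled bead tube, with one cell-free tube as a contamination blank.
3. I will beat for the time recommended for Gram-positive bacteria, cooling between bursts.
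4. I will spin down the beads and debris, take the supernatant, and treat it with RNase A as the kit directs.
5. I will add binding buffer, load the columns, wash them, and spin them dry so that ethanol does not carry over.
6. I will elute in about 50 µl of 10 mM Tris, since EDTA can interfere with enzymatic library preparation.
7. I will measure concentration by fluorometry, check that A260/A280 is near 1.8, and run a little on a gel.

A smear at several kilobases will be acceptable. I only need to repeat a sample if it falls short of 200 ng, is dirty, or has degraded to very small pieces. Everything else can go straight to the core.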